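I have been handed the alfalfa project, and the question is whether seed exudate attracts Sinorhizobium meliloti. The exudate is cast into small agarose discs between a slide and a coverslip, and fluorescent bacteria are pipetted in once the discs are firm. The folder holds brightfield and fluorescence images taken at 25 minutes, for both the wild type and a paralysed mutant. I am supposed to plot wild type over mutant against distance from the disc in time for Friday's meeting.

The discs were there before the bacteria, and my proposed denominator cannot swim. That worries me, because pipetting may leave a still, cell-free film of liquid against the gel. Taking 50 µm purely as an example, t = w²/(2D) gives nearly two hours for a paralysed cell to cross at about 0.2 µm²/s. A swimmer, at a few hundred µm²/s, needs seconds. At 25 minutes I should therefore expect the mutant to show a gap and then a plateau. Even a wild type indifferent to exudate would look strongly attracted in that ratio.

So I need new slides with a reference that swims. Wild type around buffer discs comes first. I also want a motile receptor mutant around exudate, which would cover consumption of the attractant. Exudate is a mixture, so I must confirm that the mutant really fails to gather before relying on it.

I will photograph opposite sides of about four independent discs per condition, all at 25 minutes. I will trace the gel outline in brightfield and measure from there, because the first fluorescent cells could lie well outside it. Then I will count cells per area in 10 µm strips following the outline and scale each curve to its own far plateau. Friday's plot will be scaled wild type with exudate over the scaled swimming reference. Strips with hardly any cells stay out of intensity ratios, as they only measure background. The paralysed strain gives me the gap width, read at half its plateau.

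I am borrowing this expectation from E. coli in a single chamber design, and the explanation is unproven. I will test it with paralysed cells and inert cell-sized beads around a blank disc. Both should leave a gap from the start, which swimmers should enter. Excluded swimmers would suggest a gel skirt or a wrong outline, and a widening gap would suggest flow.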